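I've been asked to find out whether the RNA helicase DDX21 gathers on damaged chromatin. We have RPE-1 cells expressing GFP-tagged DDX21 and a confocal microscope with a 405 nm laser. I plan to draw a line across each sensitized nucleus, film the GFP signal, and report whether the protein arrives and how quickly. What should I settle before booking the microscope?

DDX21 is largely nucleolar, which reminds me of endogenous EXOSC10 in HeLa cells. That protein is so concentrated in nucleoli that its laser stripes are difficult to image. An hour of 40 nM actinomycin D beforehand moves it into the nucleoplasm and makes the stripes stand out. A faint DDX21 line might therefore be a poor reason to report no recruitment.

My protein, cells and instrument are all different, so the treatment is only something to try. I'll give one dish vehicle and another 40 nM for 1 h, then irradiate and film them with identical settings, keeping unirradiated neighbours in view. Afterwards I'll fix both and stain for γH2AX to locate and compare the damage.

I won't reach for a strong dose. At 40 nM the drug favours RNA polymerase I, whereas blocking polymerase II impairs EXOSC10 recruitment and might do the same to DDX21.

Arrival times need drug-free movies, since treatment could change the kinetics. For detecting recruitment, I'll adopt the drug only if vehicle stripes are indistinct and it improves them without increasing γH2AX.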